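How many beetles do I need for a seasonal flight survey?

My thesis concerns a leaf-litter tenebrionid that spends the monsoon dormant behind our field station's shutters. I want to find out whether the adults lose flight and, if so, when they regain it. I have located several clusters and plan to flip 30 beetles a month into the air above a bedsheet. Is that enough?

Put them on a wet earthen tile surrounded by water, and count takeoffs from that. This matters far more than sample size. Dormant darkling beetles with working wings may simply drop when thrown, so even hundreds of throws could wrongly suggest a flightless population. Yours shelter from rain, so wet footing should make them want to leave, and the moat makes flying the way to do it.

Half submerge the tile in a plastic tray, with its wet top above water and no edge touching the sides. Add roughly 20 beetles picked at random. Tally those that fly, those that stay and those that enter the water, then report fliers over total. Repeat monthly until after they become active.

There is no established waiting time, so time some dormant beetles first and allow comfortably longer than the slowest takes. Keep that limit, the water depth and the hour constant.

Support for this is qualitative and limited to one species. If yours stay put, check the setup with active adults and try another escape stimulus. Only dissection justifies claiming muscle loss.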